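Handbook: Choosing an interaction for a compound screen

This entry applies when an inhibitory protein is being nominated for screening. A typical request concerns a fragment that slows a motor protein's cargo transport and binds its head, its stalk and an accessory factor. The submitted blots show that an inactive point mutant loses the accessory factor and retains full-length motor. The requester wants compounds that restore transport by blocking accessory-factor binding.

Immediate approval could commit the screen to the wrong interface. Stalk binding alone may preserve the motor band while the mutation also destroys head binding.

1. Compare both fragment versions against headless, stalk-deleted and complete motor. This is the decisive check, because it stops one contact from covering for the other.
2. Use the transport assay's exact fragment, since selectivity may differ in other constructs.
3. Disable each motor contact and measure transport to learn which is needed.
4. Score truncations for binding and inhibition. Inhibition without accessory-factor binding weakens the nomination, though longer fragments may differ.
5. Test whether a motor lacking the suspected patch resists inhibition, provided it still moves cargo in matched cells. Include unrelated cargo using the same factor to detect general disruption.
6. Approve only if both contacts survive separately and the functional tests agree. If one is lost, record that either or both interactions may matter.
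7. Confirm the chosen interaction with purified proteins, because lysate pull-downs establish neither directness nor affinity.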